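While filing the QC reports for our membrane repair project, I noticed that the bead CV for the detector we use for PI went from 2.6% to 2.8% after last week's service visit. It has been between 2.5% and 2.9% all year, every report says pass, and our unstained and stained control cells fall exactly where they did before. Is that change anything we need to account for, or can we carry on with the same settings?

You can carry on with the same settings. A CV of 2.8% is within the 2.5 to 2.9% you've seen all year, and a change of 0.2 percentage points is ordinary variation between bead runs. Your unstained and stained controls haven't moved either, which is the best evidence that the service hasn't affected your assay.

There's no need to adjust gates or correct any data, and results from before and after the visit can be compared as usual. Just note the service date and file the report.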